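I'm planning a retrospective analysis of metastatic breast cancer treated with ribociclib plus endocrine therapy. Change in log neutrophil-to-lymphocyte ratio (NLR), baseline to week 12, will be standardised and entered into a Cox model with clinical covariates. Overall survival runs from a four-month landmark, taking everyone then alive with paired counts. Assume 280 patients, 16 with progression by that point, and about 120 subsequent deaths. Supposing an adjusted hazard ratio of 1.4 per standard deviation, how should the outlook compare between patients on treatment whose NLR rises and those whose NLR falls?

Patients whose NLR rises should have shorter overall survival than otherwise similar patients whose NLR falls. Each standard deviation of upward change carries a 40% higher death rate after the landmark, so patients one standard deviation above and below the mean change differ about twofold in hazard. If survival at some later time were 60% at the mean, it would be roughly 49% and 69% for those two patients. With 120 deaths, the 95% confidence interval for the hazard ratio would be roughly 1.2 to 1.7.

The 16 patients who had already progressed could contribute, since advancing disease can both raise NLR and hasten death. However, they make up under 6% of the cohort and can supply at most about 13% of the deaths. Even if their NLR change averaged a full standard deviation above the rest and they died at three or four times the rate, they would generate a hazard ratio of only roughly 1.1. Producing the whole 1.4 would require them to be extreme outliers as a group, so they may inflate the estimate somewhat but are unlikely to explain it.

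Ribociclib commonly lowers neutrophil counts, so most patients' NLR will probably fall, and an actual rise will sit towards the unfavourable end of your distribution. The expected picture is a graded one, with the best outlook among patients with the largest falls and the worst among those with the largest rises.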